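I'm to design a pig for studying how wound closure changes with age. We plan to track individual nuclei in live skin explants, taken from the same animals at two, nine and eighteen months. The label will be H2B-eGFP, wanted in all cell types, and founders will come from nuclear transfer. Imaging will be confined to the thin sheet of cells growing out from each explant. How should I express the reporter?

Background glow from dermal collagen would be most people's first worry, but we'll only be looking at the thin outgrowth.

The larger commitment is that, to see a little skin, I'm asking the whole body to make a modified chromatin component for a year and a half. If a cell gets more of a building block than it can use, harm may accumulate too slowly for any early test, and in an organ nobody is studying.

My reflex would be CAG, for the signal. But CAG-H2B-eGFP pigs can come from healthy fibroblasts, look fine as newborns, and still become lame and ataxic at three to five months, with degenerating axons. Excess fusion protein is probably responsible, although integration and other construct features haven't been excluded. I could collect the first time point and lose both later ones. Moving CAG to ROSA26 is untested, and a good insertion site wouldn't protect against the protein itself.

So I'll let beta-actin set the level, which gives healthy adults and about half the fluorescence, enough to follow chromosomes. I'll cut the ACTB 3′ untranslated region with Cas9 and supply a circular IRES-H2B-eGFP donor with roughly 1 kb arms, and no promoter, extra polyadenylation signal, drug marker or intact guide target. Around day four I'll sort, expecting some 2% positives. Primers outside the arms will identify colonies with both junctions and one wild-type allele. I'll choose among those for even nuclear signal rather than peak brightness, and score the animals' gait throughout the study.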